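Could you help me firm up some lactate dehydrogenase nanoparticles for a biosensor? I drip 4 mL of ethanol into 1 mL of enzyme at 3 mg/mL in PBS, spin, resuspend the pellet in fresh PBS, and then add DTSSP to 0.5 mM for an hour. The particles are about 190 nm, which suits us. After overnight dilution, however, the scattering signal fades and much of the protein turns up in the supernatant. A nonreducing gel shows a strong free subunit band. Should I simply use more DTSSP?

Yes, try more. Free subunits on the gel and protein loss on dilution both suggest incomplete fixation.

A higher dose can enlarge particles when DTSSP is present during ethanol addition, probably because it locks together proteins and clusters that the solvent has crowded. Your DTSSP goes in after the particles have been collected and returned to PBS, so it cannot affect their assembly. An ordinary dose titration is appropriate.

1. Make enough particles for four 1 mL portions, keeping your ethanol addition unchanged. Collect them at 15,000 × g for 15 minutes.
2. Sonicate the pellets into PBS, pool them and divide the suspension, so that every dose starts from the same material. Keep Tris and glycine out at this stage, since they consume the reagent.
3. Dissolve DTSSP just before use, because it hydrolyzes in water. Bring the portions to 0.5, 1.5, 3 and 5 mM.
4. Stir for one hour at 4 °C.
5. Add Tris, pH 7.4, to 30 mM and leave for 15 minutes to stop the reaction.
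6. Centrifuge at 20,000 × g for 30 minutes at 4 °C, and sonicate each pellet into your working buffer.
7. Repeat your overnight dilution, spin again, and measure the fraction of protein in the supernatant.
8. Run gels with and without reducing agent. The free subunit band should weaken in the nonreducing lanes as fixation improves, while reduction should still release monomers.
9. Measure enzyme activity, since modifying lysines can lower it, and take your routine size readings in one common buffer.

Choose the lowest dose that survives dilution while leaving enough activity for the sensor. That dose depends on the protein, so confirm it with independently prepared batches. Your order of operations can stay as it is.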